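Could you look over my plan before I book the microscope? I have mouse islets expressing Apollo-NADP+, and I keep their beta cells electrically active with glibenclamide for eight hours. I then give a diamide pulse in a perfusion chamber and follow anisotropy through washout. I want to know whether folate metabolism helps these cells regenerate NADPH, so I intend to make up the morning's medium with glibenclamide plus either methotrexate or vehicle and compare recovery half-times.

Keep all eight hours of glibenclamide, but add methotrexate only for the last one. Longer exposure can erase the folate effect, possibly by inhibiting NAD kinase so that the extra NADP+ never forms. Shortening the stress risks missing the adaptation.

Fit each islet's plateau freely and subtract its pre-diamide anisotropy. Folate dependence should appear as a lower plateau than with vehicle, even when half-times match. This timing comes from zebrafish and the mechanism is inferred, so pilot it in your islets beside an eight-hour co-treatment arm, and measure NADP pools before claiming a cause.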